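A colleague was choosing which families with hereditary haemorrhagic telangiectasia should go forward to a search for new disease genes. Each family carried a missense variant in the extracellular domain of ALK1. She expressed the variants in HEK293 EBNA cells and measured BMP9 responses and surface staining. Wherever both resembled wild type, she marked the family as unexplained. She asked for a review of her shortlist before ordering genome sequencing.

The shortlist may include families whose causal variant has already been found. A protein-production line can give a defective receptor normal signalling and surface staining, possibly by folding it unusually well. Before dismissing any variant, retest it in endothelial cells and an unrelated non-production line, alongside wild type, empty vector, and benign and pathogenic controls. Accept it as functionally normal only if it passes in both. Two failures mean damaging, and a split leaves it a candidate. Evidence for this masking is sparse, so let the retest show whether these families are affected.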